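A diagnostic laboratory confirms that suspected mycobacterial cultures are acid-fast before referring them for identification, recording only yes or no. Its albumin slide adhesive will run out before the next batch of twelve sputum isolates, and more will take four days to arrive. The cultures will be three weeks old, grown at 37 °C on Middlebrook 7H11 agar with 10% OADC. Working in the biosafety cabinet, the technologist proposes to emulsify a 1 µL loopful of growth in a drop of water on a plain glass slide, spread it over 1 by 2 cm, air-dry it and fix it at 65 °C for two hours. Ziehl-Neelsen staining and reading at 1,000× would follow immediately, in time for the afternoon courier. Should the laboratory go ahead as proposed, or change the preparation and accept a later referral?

The main question is whether enough growth will stay on plain glass through hot carbol fuchsin, acid alcohol and rinsing. Mycobacteria are waxy, and colonies in water lack the protein that helps sputum stick, so some loss is plausible. That would matter with a scanty broth culture or if bacilli were being counted. Here, a loopful of colony material typically puts millions of organisms on 2 cm², and the result is only yes or no. Even substantial loss should leave plenty to see.

Too much material could instead flake off or resist decolorization. However, a small loopful emulsified and spread over 1 by 2 cm is an ordinary culture smear, and should offer thin, readable areas even if clumps remain. Fixation is similarly well placed. Too little heat leaves cells loose and scorching damages their staining, while 65 °C for two hours is an established, gentle treatment. It does not guarantee killing, but that is equally true with albumin, so normal containment applies unchanged.

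The cultures could mislead if they were only weakly acid-fast, as can happen with very young, very old or starved growth. Three weeks on supplemented 7H11 at 37 °C gives no particular reason to expect that. Some rapid growers stain unevenly, but a colony smear offers many cells to inspect, and adhesive would not improve their staining. Transfer of detached cells between slides is also an insufficient reason to wait, since routine staining of separated slides on a rack limits it, and a few strays would not resemble a smear full of acid-fast growth. With staining and reading following immediately, there is no storage period in which the smears could deteriorate.

Waiting four days would therefore delay twelve identifications for extra adhesion that is very unlikely to change any result. The laboratory can go ahead as proposed, with high confidence, and refer the confirmed isolates by the afternoon courier.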